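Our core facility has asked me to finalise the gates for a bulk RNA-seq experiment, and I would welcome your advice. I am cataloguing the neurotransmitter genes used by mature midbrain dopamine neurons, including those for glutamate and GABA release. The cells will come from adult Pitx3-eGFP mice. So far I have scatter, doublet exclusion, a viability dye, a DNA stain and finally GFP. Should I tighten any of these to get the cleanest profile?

Tighter quality gates will not remove healthy neurons of the wrong type. Your reporter includes Dat-low (Slc6a3-low) cells, and about half of those lack dopamine machinery and look glutamatergic or GABAergic. Isolation favours the Dat-low group, so a quarter of your pool could be non-dopaminergic and mimic co-release.

1. Most importantly, require a Dat-Cre-driven red reporter alongside GFP, and state that this omits Th-positive, Dat-low neurons. Without that cross, sequence index-sorted single cells and sum the clusters co-expressing Th, Slc18a2 and Slc6a3 for each mouse.

2. Examine individual cells from the sort. Look for Th-negative cells with Nxph4 and Slc17a6, or Gad2 and Slc32a1. Do not reject Th-positive cells for those markers alone.

3. Score reporter, TH and Slc6a3 in sections from mice of the same age, covering medial and lateral midbrain.

4. Calculate each group's relative recovery as [s/(1−s)]/[t/(1−t)], where s is its share after sorting and t its share in sections. Weight any subtype profiles by t.

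The degree of enrichment is not well established across protocols, so measure it in yours.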